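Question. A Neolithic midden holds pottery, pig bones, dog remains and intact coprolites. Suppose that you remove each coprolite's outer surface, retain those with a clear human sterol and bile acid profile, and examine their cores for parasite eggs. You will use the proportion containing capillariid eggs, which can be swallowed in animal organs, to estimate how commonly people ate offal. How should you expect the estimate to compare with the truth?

Model answer. Eggs from the surrounding soil are an obvious worry, but sampling only intact cores largely removes it. The weaker point is that membership of the human group rests on one identifier. Where an identifier is less exclusive than supposed, the named group inherits the properties of others. In the yeast-infected mouse tongue, certain dendritic cells carry the standard macrophage marker, so their work can be credited to macrophages.

At this midden, the other candidates are dogs, which scavenge offal. If their droppings pass the lipid test, the estimate will probably be too high. Shared food or the eating of human faeces might allow this, although neither explanation is tested and the size of the error cannot be predicted.

Even a clear human lipid profile leaves the producer unsettled, because such specimens can be rich in dog DNA. Before calculating the proportion, shotgun sequence an extract from about 0.25 g of each core, including those without eggs or bone. Report both dog and human read counts, compare them with blanks and sediment, and confirm short fragments with terminal C-to-T damage. Where dog DNA dominates, record the conflict and remove the specimen from both numerator and denominator as possibly canine.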